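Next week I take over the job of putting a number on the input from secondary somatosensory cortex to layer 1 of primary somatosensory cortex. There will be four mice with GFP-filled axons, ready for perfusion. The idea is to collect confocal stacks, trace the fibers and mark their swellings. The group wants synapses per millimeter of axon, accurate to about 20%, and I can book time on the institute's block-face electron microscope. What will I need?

If I simply divide swellings by length, I will credit synapses to hollow thickenings and to swellings containing only mitochondria, while missing any on the shafts. My answer could be too high or too low. Keeping only big swellings would improve the odds without ensuring that each is synaptic.

What I need is p × N / (s × L), with N swellings over length L, a fraction p of them synaptic, and a fraction s of presynaptic sites visible in my counts. I can pencil in p = 0.63 for this preparation. However, it comes from a lone animal, tells me nothing about s, and belongs to a literature in which labs differ, so I should check our tissue.

First I vary both fractions widely. Letting each run from 0.4 to 1 puts the answer between 0.4 and 2.5 times the raw density. Without electron microscopy (EM), I would report the raw figure and that span. To approach 20%, I need measurements:

1. I will flush with 5 µM DiD to mark vessels, then perfuse 2.5% paraformaldehyde with 1.25% glutaraldehyde.
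2. I will capture axons and vessels at about 100 × 100 × 450 nm, followed by EM at about 11 × 11 × 30 nm over at least 40–50 µm in each direction.
3. I will align the volumes with an affine fit to vessel branch points.
4. At each axon's predicted location, I will trace all axons passing through a 5 µm cube and drop those straying more than 5 µm from its course. About 40 µm usually leaves one candidate.
5. I will verify that its swellings match the confocal pattern.
6. I will inspect every counted swelling for p, then every intervening shaft for s.

I will aim to do this in all four mice. If both fractions are near 1, the counts can stand. Otherwise, I will give the group the corrected density, with the uncertainty in both fractions included.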